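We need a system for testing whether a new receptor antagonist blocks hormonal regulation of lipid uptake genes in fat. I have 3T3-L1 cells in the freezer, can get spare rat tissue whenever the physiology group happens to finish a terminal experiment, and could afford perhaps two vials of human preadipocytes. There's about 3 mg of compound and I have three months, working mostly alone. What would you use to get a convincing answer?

I'd use differentiated 3T3-L1 cells for the main work and save the human cells for confirmation. Sporadic rat tissue brings variable feeding, collection times, anesthesia and prior treatments, which would eat up your three months. Fat taken after a fast or at the wrong time of day can lose some hormone responses, leaving your antagonist nothing to block.

1. In weeks 1 to 4, differentiate low-passage cells, aiming for at least 80% adipocytes by days 8 to 12. Withdraw insulin and other inducers for at least 24 hours, using stripped serum for steroid hormones. Confirm receptor expression and find the hormone's EC80 for genes such as Lpl, Cd36 and Angptl4 at 6 and 24 hours.
2. In weeks 5 to 8, test six to eight antagonist concentrations across three independent differentiations, adding it 30 to 60 minutes before hormone. Include antagonist alone, viability and a known blocker or receptor knockdown. A rightward shift in the hormone curve supports competitive antagonism.
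3. In weeks 9 to 12, confirm key conditions in human cells, ideally from two donors, and add a fatty acid uptake or LPL activity assay. Start expanding them by week 5.

You have enough compound. At a molecular weight of 500, it makes 600 µL of 10 mM stock. Freeze small aliquots and match DMSO at 0.1% or less.

If 3T3-L1 cells don't respond by week 4, or the antagonist is human-selective, make the human cells your main system.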